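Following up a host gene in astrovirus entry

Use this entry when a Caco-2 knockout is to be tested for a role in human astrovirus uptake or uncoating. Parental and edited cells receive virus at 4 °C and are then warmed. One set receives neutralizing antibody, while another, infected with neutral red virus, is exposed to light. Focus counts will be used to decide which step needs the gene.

Foci in the illuminated set come from genomes already released, and foci in the other set come from virus that antibody can no longer block. Although uptake physically precedes release, antibody escape is the later readout for at least one human astrovirus in these cells.

1. Schedule the assays separately. Release is halfway at about 45 minutes, whereas escape needs about 60 with one monoclonal and 120 with one serum.
2. Warm parental cells for 0, 30, 60, 120, 180 and 240 minutes, then treat paired wells with or without your antibody. Their focus ratio gives the escaped fraction.
3. Require almost no survivors at zero, because background would count as escape. Otherwise, improve the antibody or chilling and repeat.
4. Interpolate between warmed samples flanking 50%. Add earlier or later samples if the crossing or plateau is missing.
5. Keep antibody treatment identical between lines, since the reagent affects timing.
6. Compare the knockout's fold delay across both assays, because escape alone does not establish true uptake time.

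Center the knockout experiment on your parental half-escape time, and assign no step until both comparisons are complete.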